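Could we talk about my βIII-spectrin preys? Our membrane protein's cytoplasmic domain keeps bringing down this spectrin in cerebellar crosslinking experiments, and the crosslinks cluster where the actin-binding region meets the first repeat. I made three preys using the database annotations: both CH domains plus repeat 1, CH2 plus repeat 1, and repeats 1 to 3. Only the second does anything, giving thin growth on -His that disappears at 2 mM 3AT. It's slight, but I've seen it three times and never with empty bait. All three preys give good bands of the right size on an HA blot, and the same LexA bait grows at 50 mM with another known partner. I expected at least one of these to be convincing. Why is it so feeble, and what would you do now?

I suspect the interaction is real but masked. In β-spectrins, both CH1 and the first helix of CH2 can suppress binding nearby, and your working prey retains that helix. Repeats 1 to 3 lack CH2, while CH1 may also divert the prey onto actin.

I'd remake CH2 plus repeat 1 starting just after that helix, around residue 188, guided by AlphaFold. βIII may differ from its relatives, so spot it beside the current prey at 0, 1, 2, 5, 10, 50 and 100 mM 3AT, with empty and unrelated baits. Cut domains can be sticky, so also test bait point mutants and an equivalently truncated paralogue.

If that doesn't help, annotated boundaries may have clipped repeat 1, spoiling its fold despite a good band. Extend through repeats 2 and 3, ending about ten residues into the next repeat.

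If neither improves, swap orientation, then try a pull-down. The contact may simply be weak, or need phosphorylation or a membrane.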